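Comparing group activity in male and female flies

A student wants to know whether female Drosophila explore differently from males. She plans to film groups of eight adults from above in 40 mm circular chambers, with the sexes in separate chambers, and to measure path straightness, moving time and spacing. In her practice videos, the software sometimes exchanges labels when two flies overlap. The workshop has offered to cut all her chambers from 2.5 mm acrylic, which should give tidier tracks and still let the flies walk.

Females are larger than males, so the same lid leaves them less headroom. Even flies that walk readily can take less straight paths and meet fewer partners under a low ceiling. At 2 mm rather than 3 mm, expect locomotion to shift nearly half as much again in females as in males. Confinement can thus pass for a sex difference.

The student should specify 3 mm of internal height for both sexes, because 2.5 mm cannot be assumed harmless. She can handle exchanged labels by averaging each metric over a chamber's flies and treating each video as one observation. With one sex, genotype and treatment per chamber, swaps usually change these averages little. Correcting a few videos by hand will confirm this for her metrics.

She should also report edge and centre separately, dividing them where the occupancy peak beside the wall ends, since whole-chamber averages can hide central effects.

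The evidence covers just two heights in one strain. To check for remaining confinement, she can pilot both sexes in a taller chamber too, watching for parallax.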